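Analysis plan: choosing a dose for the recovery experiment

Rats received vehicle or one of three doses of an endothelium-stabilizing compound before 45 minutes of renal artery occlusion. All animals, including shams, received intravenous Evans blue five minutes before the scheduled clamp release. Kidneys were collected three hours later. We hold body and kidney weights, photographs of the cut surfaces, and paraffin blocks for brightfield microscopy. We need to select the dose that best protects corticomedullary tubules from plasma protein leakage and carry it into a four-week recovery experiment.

The natural first choice would be to rank doses by the percentage of blue tubules. We will not use that endpoint, because escaped dye can be invisible in thin paraffin sections even when the kidney is dark blue. Every group could score near zero, and we might discard a useful dose. The ranking will rest on albumin immunohistochemistry.

1. We will grade parenchymal color in the photographs and calculate 100 × kidney weight / body weight.
2. After antigen retrieval and peroxidase quenching, sections will receive rabbit monoclonal anti-albumin at 1:1000 in 10% goat serum overnight at 4 °C. Peroxidase-conjugated secondary will follow at 1:400 for 50 minutes, then diaminobenzidine (DAB) for five minutes and hematoxylin for one.
3. Retrieval and dilution will be fixed once shams show only light staining in vessels and small tubular droplets. Injured tissue will supply no-primary and DAB-only controls, since hemoglobin can generate brown product by itself.
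4. A blinded reader will count tubules with brown lumens or diffusely brown cytoplasm, excluding vessel contents and reabsorption droplets. Each animal will contribute one percentage per zone.
5. Adjacent unstained sections will document reflow. Blue red cells arrived during reperfusion, whereas unstained cells were already there. Distended blue vessels will be recorded as probable trapping, and unstained capillaries and glomeruli as probable failed reflow.
6. We will choose the dose with the largest reduction in albumin-positive corticomedullary tubules relative to vehicle, provided gross color and relative weight agree. Low staining in unperfused tissue will not count as protection.

Evidence for the dye's invisibility is limited and qualitative, so we will first inspect paired unstained and immunostained vehicle sections. Our conclusion will concern albumin distribution only, because the stain reveals neither when the protein escaped nor which capillaries it crossed.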